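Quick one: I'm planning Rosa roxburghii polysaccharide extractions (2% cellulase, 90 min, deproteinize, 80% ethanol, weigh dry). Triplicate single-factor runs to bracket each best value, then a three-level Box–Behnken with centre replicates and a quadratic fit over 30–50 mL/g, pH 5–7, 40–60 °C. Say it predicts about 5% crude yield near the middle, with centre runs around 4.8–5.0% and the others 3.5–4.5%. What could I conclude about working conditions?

Let's follow what reaches the balance. Cellulase opens the cell walls, but also brings protein and possibly a carbohydrate carrier. Deproteinization removes much of the protein, along with some polysaccharide, while ethanol can precipitate the carrier and any buffer salts. If 2% means relative to fruit powder, the enzyme preparation contributes at most two percentage points, probably much less, and about equally in every run. That could inflate the yield without moving the peak.

Salts could vary between runs, but to create our optimum they would need to add roughly 0.5–1.5 points specifically at the centre. We would expect them to trend with volume and pH, and hardly with extraction temperature, so they explain this pattern poorly. Consistent drying likewise keeps retained water and ethanol from favouring the centre.

Could the three-level quadratic mislead us? It could miss a sharp or skewed peak, which would matter if we were predicting far from measured conditions. Here we have bracketed each factor, and the predicted optimum sits beside centre runs that already give 4.8–5.0%. Their 0.2-point spread is small against the fall to most surrounding runs, so our choice barely depends on the curve's exact shape.

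We can reasonably adopt about 40 mL/g, pH 6 and 50 °C, with 2% cellulase for 90 minutes, and expect about 4.9% crude yield. A confirmation run at the fitted settings would finish the job. These are good working conditions within the tested ranges for crude precipitate, whose purity and activity would need separate measurement.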